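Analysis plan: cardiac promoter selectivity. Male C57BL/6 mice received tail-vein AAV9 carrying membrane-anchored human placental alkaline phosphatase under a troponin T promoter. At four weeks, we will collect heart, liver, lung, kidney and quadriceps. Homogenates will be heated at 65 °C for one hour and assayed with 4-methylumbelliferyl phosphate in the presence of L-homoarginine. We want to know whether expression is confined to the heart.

The obvious analysis ranks organs by buffer-corrected activity. However, mouse kidney can retain high endogenous phosphatase activity despite heat and L-homoarginine, making a cardiac promoter look leaky. We will therefore process several vehicle-treated mice in parallel and report treated minus vehicle means for each organ, per milligram of protein, with confidence intervals. Renal expression will be claimed only if an excess is supported by histochemical staining or reporter mRNA. If both groups read similarly high and staining is negative, we will exclude kidney from the ranking as background and explain why.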